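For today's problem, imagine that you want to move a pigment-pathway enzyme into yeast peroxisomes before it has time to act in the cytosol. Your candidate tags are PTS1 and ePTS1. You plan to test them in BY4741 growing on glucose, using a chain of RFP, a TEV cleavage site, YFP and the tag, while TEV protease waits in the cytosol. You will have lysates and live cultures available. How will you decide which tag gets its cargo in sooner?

Notice that the RFP and the tag sit on opposite sides of the cleavage site. If the cut comes first, RFP loses its address and stays in the cytosol. If import comes first, RFP is inside. Its location records who won.

Most of you will want to grind up the cells and blot for intact protein. Do that, and these two tags look identical at every protease level. Yet under the microscope, at high protease, ePTS1 concentrates RFP in peroxisomes about ten times more strongly, and independent assays agree with that order. Perhaps the protease hitches a ride on its substrate and goes on cutting inside. That is unproven, and the blot could simply be too blunt an instrument.

So here is what you do. First, express CFP-fused TEV protease at 1, 12 and 140 times baseline, spanning pREV1 to pTDH3, and include a strain without protease. Second, dilute overnight cultures 50-fold into synthetic complete medium with 2% glucose and no uracil, and grow them for six hours at 30 °C. Third, image live cells on a confocal with a 100× objective. Divide mean RFP brightness in peroxisomes by mean RFP brightness in the cytosol, and call that B.

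Fourth, and this is the step that decides it, compare B between tags at the same protease level, starting with the highest. Don't drop the protease and merely look for dots. VioE-YFP carrying PTS1 looks fully peroxisomal and still makes about a third as much pigment as when import is blocked.

Fifth, estimate the fraction imported before cleavage with f = Bv/(Bv + 1 − v). Peroxisomes make up roughly v = 0.0085 of the cell, so a B of 5 would mean only about 4%. That figure is approximate, but the order holds whenever the strains share v. Give your enzyme the tag with the larger B.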